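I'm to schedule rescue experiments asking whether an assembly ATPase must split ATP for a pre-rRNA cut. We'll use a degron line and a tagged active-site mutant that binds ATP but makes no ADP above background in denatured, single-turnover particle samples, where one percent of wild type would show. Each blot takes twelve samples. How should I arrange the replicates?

The whole design treats a disabled enzyme as zero, and a partly working one can make an essential activity look optional. Biofilms given too little azide stay active, for instance, so their dispersal falsely seems independent of metabolism. Closer to home, kinase-dead RIOK1 probably splits one ATP and keeps the products, which makes its rescue ambiguous.

For that to happen here, a first turnover would have to escape detection. But denaturing the particles frees any trapped ADP, and this mutant makes none at a sensitivity far below one per complex. Full rescue can be read in the ordinary way, as evidence that splitting is dispensable for the cut.

I'll run undepleted, depleted, wild-type rescue and mutant rescue cultures together on three separate days. All twelve samples fit one blot, and I'll compare mature fractions within each day.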